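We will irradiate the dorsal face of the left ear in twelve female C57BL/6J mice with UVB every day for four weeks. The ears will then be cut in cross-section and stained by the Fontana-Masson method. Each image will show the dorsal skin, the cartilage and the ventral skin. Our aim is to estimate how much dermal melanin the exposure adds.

The reference will be an additional group of matched, sham-irradiated females, stained and thresholded alongside the treated mice. Ventral skin cannot serve as the baseline. In this strain, dermal melanin on the shaded face can fall below normal as it rises on the exposed face, leaving the total nearly unchanged. A dorsal-to-ventral comparison would count that loss as extra gain.

We will outline dermis and epidermis separately on both sides of the cartilage, recording area fraction and melanin-positive area per millimeter of ear length. The per-length values, which can be summed, will be averaged within each mouse.

With E and S as the treated dorsal and ventral dermal means, and E0 and S0 as their sham counterparts, we will report E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals. Epidermis will be analyzed likewise.

We will conclude that the ear gained dermal melanin only if the total rises. Opposing changes with a steady total will be called an altered distribution. Because evidence for the shaded-face decline comes from one laboratory, S/S0 will also show whether it occurs here.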